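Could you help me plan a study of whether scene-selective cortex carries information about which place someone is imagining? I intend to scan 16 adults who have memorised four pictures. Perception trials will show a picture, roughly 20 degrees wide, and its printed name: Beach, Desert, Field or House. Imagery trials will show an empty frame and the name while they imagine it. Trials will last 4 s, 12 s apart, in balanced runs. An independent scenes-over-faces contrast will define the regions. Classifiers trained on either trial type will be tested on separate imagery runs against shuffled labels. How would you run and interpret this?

Above-chance decoding on imagery trials would indicate that scene-selective cortex carries information about the imagined place. Successful transfer from perception would add that imagining and seeing share patterns. I would estimate each trial's response, cross-validate by run, permute labels within runs and test across the 16 participants, correcting for the number of regions. Chance is 25% for four-way classification.

The printed names could undo this if their letter shapes drove the classifier, since they appear in both trial types. That would require these regions to distinguish four similar strings of five or six letters. At ordinary cue size, the words cover little of the visual field, and scene regions respond weakly to text and favour large, peripheral stimuli. The perception-trained classifier will also learn overwhelmingly from the 20-degree pictures. Letter shapes would be a serious explanation in foveal early visual cortex or word-selective cortex, but they are an unlikely one here.

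Keep the names small and uniformly formatted, and run the study as planned. Reliable decoding, especially transfer from perception, would support information about the imagined place.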